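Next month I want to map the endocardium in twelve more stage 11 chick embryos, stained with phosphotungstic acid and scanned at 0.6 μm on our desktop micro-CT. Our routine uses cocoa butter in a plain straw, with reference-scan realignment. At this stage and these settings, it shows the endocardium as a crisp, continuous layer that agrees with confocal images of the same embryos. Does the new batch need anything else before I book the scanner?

Fragile, moist tissue at submicron resolution makes me think about shielding the straw. Unwrapped chick embryos can come out with blurrier edges, more collapsed membranes and less endocardial signal, probably in part from the source's radiant heat. If I were struggling to see that layer, or starting on an unfamiliar setup, I would add three layers of aluminised Mylar, because realignment cannot repair a change of shape.

Here, though, the plain straw already delivers the layer I need, and an independent imaging method agrees with it. The stage, preparation, scanner and settings will all be the same. Whether the film works by reflecting heat or by filtering X-rays, there is no shortfall for it to fix in this job.

I'll seat each straw rigidly, use our normal exposure, collect the reference scan and let realignment take care of small shifts. I'll look through the reconstructions as I always do. All twelve can be booked on the existing routine, unwrapped.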